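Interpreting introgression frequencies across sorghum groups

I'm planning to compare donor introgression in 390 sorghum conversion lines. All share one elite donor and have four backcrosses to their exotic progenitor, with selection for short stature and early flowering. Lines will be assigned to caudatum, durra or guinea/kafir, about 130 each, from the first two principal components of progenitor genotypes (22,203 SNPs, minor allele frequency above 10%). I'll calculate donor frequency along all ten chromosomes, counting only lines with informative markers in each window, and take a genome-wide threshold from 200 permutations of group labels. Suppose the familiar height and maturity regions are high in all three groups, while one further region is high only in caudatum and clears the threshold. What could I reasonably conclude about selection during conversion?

A donor segment enters every line through the first cross and must then survive four backcrosses. Without selection, its expected final frequency is about 3%. Chance can preserve it in individual lines, but separately converted lines are largely independent trials, so chance is unlikely to preserve the same region in many of about 130. The permutation threshold addresses this across the genome, and defining groups from progenitors prevents the introgressions themselves from determining membership.

The segment must next be seen. Where donor and progenitor share alleles, introgression is invisible, and this could affect groups unequally. Counting only informative lines prevents those cases from being scored as absence. To generate the contrast artificially, the window would need very few informative lines in a group or systematically wrong calls. With roughly 2,000 SNPs per chromosome, that is unlikely across a sustained peak, and the counts behind each frequency will show it directly. Recovery of the familiar regions in all three groups also supports the scoring.

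Finally, retention does not record why a segment survived. It could carry a height or maturity allele, a linked trait that breeders favoured incidentally, or a factor affecting fertility or transmission in caudatum crosses. These alternatives limit identification of the cause, but all involve preferential retention. Height or flowering is the leading candidate because those traits were deliberately selected.

The reasonable conclusion is that conversion selected a common set of regions in all three groups and additionally favoured donor DNA at this region in caudatum backgrounds. The likeliest explanation is that caudatum progenitors carry an allele there that hinders short stature or early flowering, whereas the other groups already have a suitable allele or gain little from replacing it. The peak identifies a candidate region for background-dependent selection. Assigning a trait or gene would require phenotyping a caudatum-by-donor population segregating for it.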